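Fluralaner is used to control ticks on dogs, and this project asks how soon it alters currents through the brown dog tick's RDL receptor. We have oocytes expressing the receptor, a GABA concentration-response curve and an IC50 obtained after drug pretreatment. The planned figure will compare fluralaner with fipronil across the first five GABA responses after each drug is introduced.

The analysis will leave the direction of the first response open. Allosteric antagonists can enhance current before suppressing it, so neither slow binding nor our pretreatment IC50 predicts that response. At drug-naive Drosophila RDL, lotilaner delivered with low GABA raises the opening peak by roughly 30%, and only subsequent peaks fall, to roughly 30% below control. Fipronil inhibits from the outset. This pattern rests on little evidence, and whether fluralaner shares it at a tick receptor is a question for our recordings.

Each oocyte must be new to the drugs. It will receive five 30-second pulses of GABA at EC10 or below, at one-minute intervals, followed by five in which drug and GABA arrive together. Low GABA limits desensitization and leaves headroom for enhancement.

Peak and end-of-pulse amplitudes will be plotted as percentages of their counterparts in the last baseline pulse. Every pulse will have its own point, because an overall mean could erase opposing effects. We will accept an overshoot if it recurs across cells while fipronil inhibits and a chirally pure inactive enantiomer stays within about 10% of baseline.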